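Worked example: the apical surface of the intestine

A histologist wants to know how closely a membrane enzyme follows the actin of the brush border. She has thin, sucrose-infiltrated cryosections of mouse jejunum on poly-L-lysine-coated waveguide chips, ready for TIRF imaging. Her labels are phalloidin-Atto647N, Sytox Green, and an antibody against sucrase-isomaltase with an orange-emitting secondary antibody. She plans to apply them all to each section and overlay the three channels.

This plan can go ahead. Separate sections are called for on waveguide chips when phalloidin would be combined with a CellMask dye, because that pairing leaves dense bright spots of actin label. Here the membrane marker is an antibody, and phalloidin combines cleanly with antibodies and nuclear stains. Atto647N by itself is no reason to change course.

She should wash out the sectioning medium, immunolabel as usual, add phalloidin and Sytox Green, then wash and mount. With routine secondary-only and bleed-through controls, a single section gives her the direct overlay she needs.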